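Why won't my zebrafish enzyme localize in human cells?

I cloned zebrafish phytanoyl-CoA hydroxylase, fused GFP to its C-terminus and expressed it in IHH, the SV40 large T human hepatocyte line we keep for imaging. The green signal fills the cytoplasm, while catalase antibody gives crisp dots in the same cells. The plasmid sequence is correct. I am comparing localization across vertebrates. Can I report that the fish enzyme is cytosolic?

The natural first move is to change the linker or lower expression, but neither will help if the host cannot import the protein. This hydroxylase normally enters peroxisomes using a type 2 targeting signal (PTS2), and IHH cells have no detectable PEX7, the receptor for that signal. Catalase travels by the PTS1 route, so its dots cannot vouch for your construct's pathway.

Put the same plasmid into HepG2 cells or control skin fibroblasts. In parallel wells of both the new host and IHH, stain endogenous peroxisomal thiolase together with catalase. Thiolase is your PTS2 control. Score the fish protein's overlap with catalase only in a host where thiolase is punctate.

If IHH shows diffuse thiolase and punctate catalase, you have a selective import defect. To identify it, co-transfect PTS2-GFP with PEX7 or, separately, the co-receptor PEX5L, and image three days later. Expect puncta only with PEX7.

The evidence rests on one IHH stock, so yours is worth checking. Meanwhile, your images do not support a species difference.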